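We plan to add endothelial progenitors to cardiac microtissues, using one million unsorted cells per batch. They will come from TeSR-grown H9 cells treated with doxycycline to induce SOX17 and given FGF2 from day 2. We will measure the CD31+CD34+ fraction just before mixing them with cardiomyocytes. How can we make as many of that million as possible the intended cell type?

The fraction of H9 cells that SOX17 and FGF2 convert depends on the medium in which they grew before induction. It is about 0.9 after E8 maintenance and lower after TeSR.

Call that fraction p. Adding N unsorted cells delivers N × p double-positive progenitors and N × (1 − p) other cells. With a million cells grown from E8 stock, expect roughly 900,000 of the former and 100,000 of the latter. With TeSR stock, each progenitor lost is replaced by a cell you did not intend to add. Increasing N leaves that proportion unchanged, and adjusting only the induction leaves the maintenance effect unaddressed.

The way to raise p is therefore to change the starting culture. If albumin is what holds TeSR-grown cells back, E8 removes it; if other differences between the media are responsible, E8 covers those too.

Give the H9 stock several passages in E8, trying three initially, and then induce with doxycycline and FGF2 as planned. Confirm p by flow and draw your million cells from that batch.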